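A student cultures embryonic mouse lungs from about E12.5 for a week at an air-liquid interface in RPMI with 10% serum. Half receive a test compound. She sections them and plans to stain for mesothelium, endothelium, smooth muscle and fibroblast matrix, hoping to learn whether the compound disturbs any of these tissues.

**What must she do first?** She must validate each marker in independent week-old control explants, staining uncultured E14.5 lung alongside. Embryonic patterns may not survive culture.

**Which markers deserve suspicion?** WT1, ALDH1A2 and KDR can fail even without treatment, whereas ACTA2, TAGLN, EMCN and POSTN tend to stay faithful. The evidence is limited, so her controls decide.

**How should she score a missing mesothelial outline?** Unless controls validate the markers, she records "not assessable". No surface, including the air-facing one, can be assumed to stain, so counting absence as damage would condemn normal cultures.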